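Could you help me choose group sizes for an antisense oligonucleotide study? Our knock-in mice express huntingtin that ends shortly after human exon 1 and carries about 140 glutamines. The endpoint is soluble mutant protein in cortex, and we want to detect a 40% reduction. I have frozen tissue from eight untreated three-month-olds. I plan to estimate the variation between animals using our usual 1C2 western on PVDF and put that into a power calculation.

Run the pilot with mEM48 on nitrocellulose before calculating anything. At endogenous levels, 1C2 can miss this short protein despite its long glutamine tract, and PVDF can lose it. Your variance estimate could end up describing background.

Load sonicated whole RIPA lysate on a Tris-glycine gradient and titrate mEM48 from 1:50. Transfer the stacking region too, since mEM48 also detects aggregates, and aggregation with age could mimic lowering of soluble protein.

Quantify the band near 50 kDa, where even considerably longer alleles can yield their product. On Tris-acetate it can run near 100 kDa, so locate it with repeat-matched exon 1 transgenic lysate. Require its absence from wild type, because mouse IgG heavy chain also runs at 50 kDa. Laboratories report mixed results, so compare both antibodies and membranes on spare lysate.

Then measure your eight samples within the linear range, normalize for loading, and calculate their coefficient of variation (CV). For 80% power at two-sided 5% significance, each group needs roughly 16 × (CV/0.40)² mice. Refine small estimates with a t-based calculation.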